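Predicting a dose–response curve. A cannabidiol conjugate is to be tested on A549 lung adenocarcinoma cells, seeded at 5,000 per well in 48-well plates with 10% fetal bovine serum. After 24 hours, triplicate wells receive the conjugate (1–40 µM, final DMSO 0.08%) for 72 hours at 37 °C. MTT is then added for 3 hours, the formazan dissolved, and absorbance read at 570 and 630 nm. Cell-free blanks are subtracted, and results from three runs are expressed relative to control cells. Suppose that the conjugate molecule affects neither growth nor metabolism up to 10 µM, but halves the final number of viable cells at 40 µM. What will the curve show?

The curve will stay near 100% of control from 1 to 10 µM, then fall to about 50% at 40 µM. The IC50 is therefore roughly 40 µM, at the edge of the tested range, with no lower plateau defined.

Viable cells reduce MTT to formazan, so half as many cells give about half the corrected absorbance. Could three days in DMSO contribute to the fall? A549 cells generally need around 0.5–1% or more before growth suffers appreciably, and 0.08% is well below that. The solvent level is also the same at every dose, so it cannot create the decline. The drop reflects the conjugate's effect on viable cell number.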